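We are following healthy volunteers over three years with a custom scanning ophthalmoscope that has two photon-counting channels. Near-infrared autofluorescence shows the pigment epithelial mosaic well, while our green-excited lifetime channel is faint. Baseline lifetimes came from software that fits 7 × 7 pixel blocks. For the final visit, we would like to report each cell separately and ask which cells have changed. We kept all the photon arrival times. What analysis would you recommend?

Your instrument builds decays by timing single photons after laser pulses, and a small, faint block collects very few late arrivals. Combining a whole cell's photons tends to lengthen the fitted lifetime, possibly because that tail becomes measurable. Switching methods at follow-up could therefore look like three years of aging.

Return to the raw files for both visits. Outline cells in the near-infrared, align channels and visits using vessels, and transfer the mask. Discard partial cells and one-pixel borders, then build one histogram per cell. Fit those with 300 or more photons biexponentially by maximum likelihood, and average the amplitude-weighted lifetimes for each visit.

To follow particular cells, use the phasor coordinates g = mean[cos(2πft)] and s = mean[sin(2πft)], averaging over photon delays t at laser repetition rate f. These repeat much better than fitted components, even after pooling.

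Laboratories have not all seen the same behavior, so calculate cell-minus-block differences on your baseline files. Repeat with Bayesian fitting and with randomly thinned counts, since either may alter the gap.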